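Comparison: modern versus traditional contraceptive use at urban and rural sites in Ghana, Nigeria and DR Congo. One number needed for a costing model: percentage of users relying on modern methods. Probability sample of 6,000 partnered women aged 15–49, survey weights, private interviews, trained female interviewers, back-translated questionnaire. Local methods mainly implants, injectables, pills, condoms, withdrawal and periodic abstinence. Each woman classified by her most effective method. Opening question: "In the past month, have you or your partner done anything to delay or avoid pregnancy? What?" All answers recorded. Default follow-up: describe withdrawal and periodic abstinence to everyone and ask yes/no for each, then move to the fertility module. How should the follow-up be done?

The number we want is modern users divided by all users, so what matters is whether we miss one kind more than the other. Weighting, privacy and translation help with representation and candour, but they won't make a woman mention something she doesn't think the question covers. Withdrawal and periodic abstinence are easily left out that way, so describing them to everyone makes sense.

Could prompting draw in false positives, such as abstinence after a birth? Describing it as deliberately avoiding fertile days to prevent pregnancy should handle that. And women reporting two methods aren't counted twice, since we take the most effective.

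But that rule only works if we've heard about all her methods, and the default gives modern ones no second chance. Would they all come up unprompted? A woman whose implant went in two years ago, or whose injection was ten weeks ago, may reasonably say she hasn't "done anything" in the past month. Someone using condoms occasionally, or partly against infection, may not mention them either. Recording every answer doesn't recover what she never says.

So the implant user drops out altogether, and a woman who uses condoms and withdrawal, but only confirms withdrawal when prompted, gets classed as traditional. Both errors lower the modern share. Suppose 100 users are really 75 modern and 25 traditional. If we miss ten modern users and move another five into the traditional group, we get 60 out of 90, or 67%. Results differ on whether naming modern methods uncovers much extra use. We don't know the actual omission rate, but it could differ between sites, and interviewing 6,000 women won't average it away.

I'd keep the opener, then describe every method, modern and traditional, and ask everyone yes or no for each over the same month. Word the implant, injectable, IUD and sterilisation items as being protected during that month, whenever the method was started. Then classify each woman from the complete list.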